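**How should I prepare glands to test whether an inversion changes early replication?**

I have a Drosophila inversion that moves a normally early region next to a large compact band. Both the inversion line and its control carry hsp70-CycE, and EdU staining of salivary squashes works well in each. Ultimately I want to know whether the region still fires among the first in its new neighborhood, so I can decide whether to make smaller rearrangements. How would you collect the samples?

Most people would shock at 37 °C and wait until every nucleus labels. That takes two to three hours and leaves nuclei at assorted stages, so a delayed region could still pass as early. The scatter probably reflects uneven recovery from blocked transcription.

Give 30 minutes at **35 °C** for a much tighter start. Take larvae that are about to pupate, as their natural replication has mostly finished, and dissect after 70–90 minutes at room temperature. Timing can vary with background, so check each line and compare nuclei with matching early patterns.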